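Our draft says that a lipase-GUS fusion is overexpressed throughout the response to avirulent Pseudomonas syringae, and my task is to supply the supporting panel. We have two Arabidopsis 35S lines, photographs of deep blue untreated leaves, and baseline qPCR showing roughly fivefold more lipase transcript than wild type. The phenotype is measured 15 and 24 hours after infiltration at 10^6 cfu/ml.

These signals reflect synthesis and turnover in a healthy leaf, and infection can alter both. By the next day, 35S output might be weaker, similar or stronger, while native lipase induction could swallow the fivefold transcript margin. Evidence for weakening is sparse and labs differ for unexplained reasons, so I'll measure it here.

I'll collect untreated leaves, then infected and mock leaves at 15 and 24 hours, from both lines and wild type, sharing tissue with the phenotype assay. I'll quantify native plus transgenic lipase RNA and protein against references verified as stable during infection.

The panel's key number will be infected transgenic divided by infected wild type. Beside it I'll show retention, which is infected transgenic divided by mock transgenic. GUS alone can't establish overexpression, because it misses the native lipase.

For the photographs, I'll rate midvein, secondary veins and mesophyll separately from 0 to 4, comparing within tissues. Deep blue may be saturated, so I'll confirm fluorometrically. Then I'll replace "throughout" with the times and tissues actually verified.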